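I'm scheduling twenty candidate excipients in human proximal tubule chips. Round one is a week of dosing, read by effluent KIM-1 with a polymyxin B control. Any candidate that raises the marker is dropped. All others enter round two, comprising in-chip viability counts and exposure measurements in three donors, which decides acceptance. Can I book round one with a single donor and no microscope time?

Round one sees damage only through a further cellular response, and screens like that let through whatever fails to provoke it. KIM-1 has to be expressed and shed, and it can stay flat while cells die, even when polymyxin B works. Some harmful excipients may well slip past.

For that to produce a false safety claim, though, a flat result must count as clearance. Here it only earns a place in round two, where death and delivery are measured directly. A miss costs some chips, but can't put anything on the accepted list.

So yes, I'll book one donor and no imaging for round one. I'll run vehicle and polymyxin B with each batch, assay the effluent as usual, drop the candidates that raise KIM-1, and send the rest on.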